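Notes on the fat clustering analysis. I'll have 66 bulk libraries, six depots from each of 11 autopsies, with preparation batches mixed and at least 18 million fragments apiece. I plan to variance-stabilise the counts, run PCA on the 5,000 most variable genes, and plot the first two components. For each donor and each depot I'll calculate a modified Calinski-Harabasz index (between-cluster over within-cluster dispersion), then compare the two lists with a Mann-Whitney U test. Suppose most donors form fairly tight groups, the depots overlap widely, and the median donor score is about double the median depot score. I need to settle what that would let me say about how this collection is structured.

Let's start with the RNA in each piece of fat. It reflects the cells present, the person, and whatever happened around death. Some transcripts decay before extraction, and that history is shared across a donor's depots. It could be a sizeable part of the donor signal, so it limits our explanation of the grouping, although the grouping would still be a real feature of this collection. Mixed batches keep preparation from following donor, and 18 million fragments is ample for broad patterns.

Next we stabilise the counts and keep 5,000 genes. Could that choice manufacture donor clusters? The filter sees no labels, so it admits genes that vary by depot as readily as genes that vary by donor. What we leave behind is mostly low-variance material that would have little influence on PCA anyway. To reverse the picture, those genes would have to hold a large, coordinated depot signal, which is unlikely. Blood or immune transcripts may contribute, but they are part of these tissues. We then keep two components, which can leave real depot differences on later axes.

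Finally we turn positions into scores. Donors have six samples and depots have eleven, and smaller groups have noisier centroids. If the modified index does not weight for size, squared centroid distances could favour donors by about 11/6 through chance alone, so we should check the formula or calibrate it by permutation. That would also give a sounder P value than Mann-Whitney, since the scores share samples. However, chance centroid shifts would not produce the tight donor groups that we see directly.

We can therefore say that, along the two leading components of the most variable genes, this collection is structured more by donor than by depot. The doubled median describes that clustering score, without implying twice the variance explained, an absence of depot differences, or a particular cause for the donor effect.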